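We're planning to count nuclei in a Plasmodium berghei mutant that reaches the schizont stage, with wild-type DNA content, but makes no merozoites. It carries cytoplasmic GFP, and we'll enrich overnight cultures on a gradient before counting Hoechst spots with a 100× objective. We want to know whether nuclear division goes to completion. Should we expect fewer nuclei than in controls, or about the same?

Many would first suspect too little replication, but the normal DNA content answers that.

Notice instead that your measurement stops one step short of your question. Anything that breaks after the measured step is invisible, so the error runs towards apparent success. People replacing gut bacteria in mice meet this when total bacterial load returns to normal days before the donor community is established.

For you, the early sign is DNA separating, and the outcome is the nucleus dividing around it. Provided segregation works, you could get fairly normal spot counts whether or not the last division happens, and wrongly clear the gene of any role in it.

In schizonts arrested before segmentation, Hoechst foci may be separate chromosome sets within one undivided nucleus. Report them as foci, and count nuclei independently on Giemsa smears from the same culture, using 100 schizonts per stain and line in three experiments. If the final division fails, cells exceeding ten could be common by Hoechst and nearly absent by Giemsa, while segmented controls should give similar counts with both. Support for this interpretation is limited, and Giemsa can merge neighbouring nuclei, so confirm it with an envelope marker.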